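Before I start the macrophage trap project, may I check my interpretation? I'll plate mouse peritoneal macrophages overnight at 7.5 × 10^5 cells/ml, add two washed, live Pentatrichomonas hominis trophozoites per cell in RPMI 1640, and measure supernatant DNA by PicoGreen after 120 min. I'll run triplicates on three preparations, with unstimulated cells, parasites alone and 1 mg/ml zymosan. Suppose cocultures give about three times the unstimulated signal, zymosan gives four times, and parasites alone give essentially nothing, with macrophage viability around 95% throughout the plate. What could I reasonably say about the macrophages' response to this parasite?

If this experiment misled you despite clean controls, the likeliest weak step would be assigning the DNA to its source. Parasites alone cannot show what happens when macrophages attack them, and PicoGreen reads parasite DNA equally well. As a rough estimate, though, a trophozoite holds a few tenths of a picogram or less, against about 6 pg in a mouse cell, so the whole inoculum contains at most about a tenth as much DNA as the macrophages. If your baseline represents a few percent of macrophage DNA, tripling it would require much or all of the inoculum to lyse outside the cells within two hours. That is unlikely, particularly as swallowed parasites are digested internally, although a contribution is possible if the baseline is very low.

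Macrophage necrosis could also spill DNA. However, if dead cells supply the baseline, tripling it should appreciably increase the dead fraction, and yours stays near 5% in every condition. That argues against general toxicity, though it cannot establish how a small minority of cells released their DNA.

You could reasonably say that live P. hominis raises extracellular DNA about threefold within two hours, most likely through release from macrophages, without a detectable loss of viability. After subtracting baseline, that is about two-thirds of the zymosan response. Describe it as consistent with extracellular trap formation. To call the material traps outright, image parallel coverslips for DNA strands extending from macrophages and carrying histones or myeloperoxidase, since PicoGreen gives no structural information.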